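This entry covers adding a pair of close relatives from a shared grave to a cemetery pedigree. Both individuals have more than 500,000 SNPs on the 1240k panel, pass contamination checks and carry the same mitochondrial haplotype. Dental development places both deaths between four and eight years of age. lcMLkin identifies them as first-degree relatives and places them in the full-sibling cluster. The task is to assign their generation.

An inflated k0, the estimated fraction of the genome with no allele shared by descent, can put a parent and child among siblings. That calls for checking sharing along the chromosomes whenever either person could be the parent. Here both died before puberty, so the ordinary sibling reading stands.

1. Record the pair as full siblings. They are first-degree relatives and neither could have had a child, so segment analysis and windowed mismatch plots are unnecessary for this decision.

2. Enter the dental ages beside the lcMLkin estimates, so that readers can see why parenthood was excluded.

3. Place both children in one generation beneath the same parents. Use placeholders for parents who have not been identified, since they may be buried elsewhere.

4. Compare the placement with their other relationships, as for any addition. Full siblings without descendants should have the same pedigree relationship to everyone else.

5. Review runs of homozygosity as usual, because closely related parents would change the sharing expected across the tree. Then continue to the next pair.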